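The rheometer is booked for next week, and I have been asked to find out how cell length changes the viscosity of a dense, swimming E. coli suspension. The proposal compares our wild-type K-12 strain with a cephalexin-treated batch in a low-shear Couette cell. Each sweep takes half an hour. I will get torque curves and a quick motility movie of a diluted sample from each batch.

Torque alone will not tell me whether I am shearing separate rods or flocs. That matters because cephalexin elongation can strongly promote self-adhesion through Antigen 43. A diluted sample could swim beautifully while the material in the gap aggregates. Dividing by a low-density reading would not help, since adhesion needs collisions.

Before using my booking, I will keep both batches at the highest planned concentration for half an hour, compare their settling, and examine them undiluted. I will also inspect samples after a trial sweep. If everything stays dispersed, the wild type will do.

If I find Antigen 43 clumps, both batches must come from a flu deletion. I will accept that strain only if its untreated cells match the parent in collective flow and chemotaxis, and its long cells swim normally without flocculating.

Then I can compare viscosities at equal volume fraction and gap width, recording swimming speed at each concentration. I cannot predict how far clumps would shift the torque, so correcting afterward is not an option.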